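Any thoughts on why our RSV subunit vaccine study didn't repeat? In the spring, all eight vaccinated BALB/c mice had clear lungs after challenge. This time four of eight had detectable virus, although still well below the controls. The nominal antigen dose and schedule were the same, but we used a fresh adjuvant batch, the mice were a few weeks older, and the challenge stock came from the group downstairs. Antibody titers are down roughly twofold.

My best bet is a slightly weaker vaccine response, perhaps combined with a stronger challenge, that pushed some mice just above the detection limit. The vaccine still worked, and zero of eight versus four of eight is not conclusive (two-sided Fisher's p is about 0.08). I would consider the causes in this order:

1. The formulation was less potent. Antibody measured before challenge cannot have been affected by the virus stock, so a real drop points to the new adjuvant or to antigen that has aged since spring. Compare adjuvant batches, check adsorption if you use alum, and check antigen conformation, using a prefusion-specific antibody if it is prefusion F. Replace whichever fails.
2. The challenge was tougher. Another lab's stock can differ in strain, passage history and true titer. Confirm its identity and titrate both stocks together in your own assay, then use one aliquoted lot from here on.
3. The assays shifted. Twofold is within ordinary serology variation, and a lower detection limit can turn clear lungs into positives. Compare the limits and the amount of lung plated.

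A few weeks of age is unlikely to matter in adult mice.

The quickest check is to run both studies' prechallenge sera on the same plates, ideally for neutralization too, and compare the control lung titers. Lower antibody with unchanged controls favors the formulation, especially if the four breakthrough mice had the lowest titers. Equal antibody with higher control titers favors the challenge.

If that does not settle it, cross old and new adjuvant with old and new virus, using eight to ten age-matched mice per group and unvaccinated controls for each stock. If the spring materials are gone, run three antigen doses in threefold steps with the current ones, and choose a dose comfortably on the protective plateau. Make log reduction in lung titer your main endpoint, since counting clear lungs exaggerates small shifts near the detection limit.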